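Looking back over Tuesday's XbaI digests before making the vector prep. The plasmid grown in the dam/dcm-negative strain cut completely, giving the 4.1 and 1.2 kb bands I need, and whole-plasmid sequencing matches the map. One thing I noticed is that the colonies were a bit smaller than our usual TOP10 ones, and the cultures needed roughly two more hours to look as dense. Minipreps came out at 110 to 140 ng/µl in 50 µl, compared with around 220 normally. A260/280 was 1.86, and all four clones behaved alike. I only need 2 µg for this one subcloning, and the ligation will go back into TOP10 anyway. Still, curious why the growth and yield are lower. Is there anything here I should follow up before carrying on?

No, there's nothing you need to follow up. Slower growth and lower yields are normal for dam/dcm-negative strains. Dam helps time replication initiation and tells mismatch repair which strand is new, so cells without it replicate less tidily and suffer more DNA breaks.

The digest is complete, the sequence matches, and each miniprep gave 5.5 to 7 µg, comfortably over the 2 µg you need. Go ahead with the vector prep.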